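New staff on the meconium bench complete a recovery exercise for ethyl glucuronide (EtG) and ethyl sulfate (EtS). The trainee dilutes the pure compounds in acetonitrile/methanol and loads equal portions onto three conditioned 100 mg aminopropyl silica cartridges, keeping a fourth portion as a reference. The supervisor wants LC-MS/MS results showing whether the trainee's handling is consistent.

Meconium interferences accompany both analytes in methanolic ammonia, so specimens require ammonia in acetonitrile for EtS, then methanolic formic acid at 1% for washing and 3% for EtG. This exercise contains no meconium, so ordinary elution is sufficient.

1. Elute with fresh 5% ammonium hydroxide in methanol, because it releases both compounds almost completely.
2. Evaporate and reconstitute all four portions identically, so that their responses are comparable.
3. Divide each eluate's peak area by the reference area and compare the replicates, because scatter reveals uneven handling.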